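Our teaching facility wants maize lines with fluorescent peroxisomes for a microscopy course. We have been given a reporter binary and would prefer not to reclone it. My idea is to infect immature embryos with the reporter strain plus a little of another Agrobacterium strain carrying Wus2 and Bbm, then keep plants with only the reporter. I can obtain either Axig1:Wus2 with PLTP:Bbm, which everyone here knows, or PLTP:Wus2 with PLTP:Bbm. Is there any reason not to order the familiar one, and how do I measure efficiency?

**Accepted answer:** Yes, order the version with PLTP on both genes. That choice can decide whether you get any lines at all.

Axig1:Wus2 earned its reputation in vectors where one cell receives everything, makes a little WUS and becomes an embryo. You intend to keep plants from cells that never received Wus2. They must be stimulated by protein spreading from adjacent cells, and this calls for a much stronger source. Strong Bbm expression does not appear to compensate.

Match the culture densities and start with nine volumes of reporter strain per volume of morphogene strain. Set up single-strain controls too. After co-cultivation and rest, select for the reporter's marker, then genotype rooted plants for reporter, marker and morphogenes.

Efficiency is the number of independent, reporter-positive, morphogene-free events divided by the embryos infected. Establish independence by adaptor-ligation PCR of T-DNA junctions, with wild-type DNA to expose background bands.

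Maize work supports strong Wus2 expression, but clean promoter comparisons are scarce and genotypes differ. Measure the yield in a small batch before promising the course a date.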